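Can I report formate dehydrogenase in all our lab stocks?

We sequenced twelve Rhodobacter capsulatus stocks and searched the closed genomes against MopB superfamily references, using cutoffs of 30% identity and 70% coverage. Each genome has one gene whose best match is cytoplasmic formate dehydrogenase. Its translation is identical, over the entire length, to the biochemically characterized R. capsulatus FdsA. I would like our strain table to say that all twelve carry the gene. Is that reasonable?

Best answer: Yes, report twelve out of twelve. Best matches become misleading when a hit could share the enzyme's fold while lacking its metal-binding cysteine or selenocysteine. That is how the complex I subunit NuoG gets counted as formate dehydrogenase, even with NuoG among the references, and a high score alone cannot exclude it. Your proteins, however, match a characterized enzyme at every residue, which necessarily includes the ligand. A separate alignment would tell you nothing more, so keep the assignments and fill in your table as planned.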